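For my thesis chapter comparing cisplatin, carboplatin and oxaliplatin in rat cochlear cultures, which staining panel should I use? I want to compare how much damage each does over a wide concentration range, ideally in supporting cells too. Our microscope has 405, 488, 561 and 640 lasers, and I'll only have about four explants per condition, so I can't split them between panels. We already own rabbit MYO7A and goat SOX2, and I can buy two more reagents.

Use MYO7A, SOX2, phalloidin and DAPI on every explant, and count hair cells by structure. High-dose cisplatin (around 500 µM) can leave neonatal mouse hair cells intact but almost MYO7A-negative, probably by blocking protein synthesis. This may not hold for rats or the other two drugs, so compare structural and MYO7A counts in each condition.

- Put DAPI on 405 to identify condensed or fragmented nuclei.
- Put phalloidin on 488, at about 1:200 to 1:500, to show bundles and supporting cell scars.
- Detect MYO7A on 561 with donkey anti-rabbit Alexa Fluor 568, adding a high-gain scan for faint hair cells.
- Detect SOX2 on 640 with donkey anti-goat Alexa Fluor 647 for supporting cell counts.

If your lab stocks those secondaries, buy phalloidin and DAPI. Otherwise, buy the secondaries and borrow the dyes. Block with 5% donkey serum and 0.3% Triton, and avoid goat serum and goat secondaries, which your anti-goat would bind.

I'd skip cleaved caspase-3 and TUNEL. They catch a brief stage of death, so a high dose can look deceptively mild once the cells have gone. Survivor counts compare better across a wide range. If mechanism becomes important, TUNEL could replace SOX2 in a later experiment.

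Score a hair cell as present if a bundle or cuticular plate sits above an intact nucleus. Count cells per 100 µm at matched apical, middle and basal positions, and average within each region of each explant. Plot each drug's concentration-response before fitting a curve, since hair cell loss can fall at very high cisplatin doses while supporting cells die. Neonatal hair cells can retain SOX2 and MYO7A may be faint, so identify SOX2-positive supporting cells by their layer in side views. SOX2 can also fade in injured cells, so check DAPI in that layer before calling them lost.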